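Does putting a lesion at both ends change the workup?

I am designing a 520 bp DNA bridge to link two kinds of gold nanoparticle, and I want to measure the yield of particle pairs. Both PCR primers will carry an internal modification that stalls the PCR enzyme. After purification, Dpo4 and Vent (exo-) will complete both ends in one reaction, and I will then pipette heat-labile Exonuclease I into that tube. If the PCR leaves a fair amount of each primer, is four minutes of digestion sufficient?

Best answer: The digestion time is fine, but you need a silica column before it. When a finished Dpo4/Vent (exo-) reaction still holds primers and dNTPs, adding Exonuclease I directly can give primer dimers. That comes from people's experience making these templates, without a controlled comparison behind it. Your two-ended design puts the same ingredients in the tube, so treat it the same way.

You cannot count on the nuclease destroying the primers before a thermophilic polymerase acts on them. Short primer matches are more stable at 37 °C, and Dpo4 probably extends them. The resulting duplexes survive, because Exonuclease I attacks only single strands.

As soon as the 1 h bypass at 55 °C ends, column-purify to remove both polymerases and the dNTPs. Put the DNA into a magnesium-containing buffer that suits the exonuclease, add 0.5 µl of enzyme per 100 µl, and incubate for 4 min at 37 °C. Keep it on ice until the block is at 80 °C, then inactivate for 1 min. Purify once more and elute your bridge in 50 µl of 10 mM Tris-HCl, pH 8.0.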